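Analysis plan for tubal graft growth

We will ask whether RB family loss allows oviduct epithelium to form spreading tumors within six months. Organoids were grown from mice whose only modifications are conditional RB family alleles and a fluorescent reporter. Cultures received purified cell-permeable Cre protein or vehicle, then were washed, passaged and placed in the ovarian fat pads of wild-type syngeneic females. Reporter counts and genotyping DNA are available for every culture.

Labeled cells in this experiment descend from cells exposed to Cre in a dish. Unplanned disease becomes a concern when animals inherit a driver such as Pax8rtTA;TetOCre, which recombines thymic epithelium without doxycycline and can cause lethal overgrowth once RB family function is lost. That design requires untreated thymus samples. Our hosts carry neither Cre nor conditional alleles, so their thymic epithelium cannot recombine.

We will therefore use standard validation, comparing reporter-positive fractions and allele excision between Cre and vehicle cultures. We will then compare tumor burden between host groups, with no added thymic screen.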